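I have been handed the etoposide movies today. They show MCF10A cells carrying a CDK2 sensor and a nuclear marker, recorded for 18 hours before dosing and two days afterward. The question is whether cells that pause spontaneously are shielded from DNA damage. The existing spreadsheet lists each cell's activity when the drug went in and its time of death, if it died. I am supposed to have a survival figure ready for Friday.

One activity value per cell will not do. Etoposide may push many cyclers into quiescence, and their survival would lift the cycling curve, hiding the benefit I am looking for. I need the cytoplasmic-to-nuclear ratio through the whole movie, daughters included. I will plot three lineage classes: low at dosing, active but later low, and active until death or the final frame. Drops just before death will not count as conversion. I will also request wild-type and p21-knockout runs with drug and vehicle, since losing quiescence should worsen survival specifically under stress.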